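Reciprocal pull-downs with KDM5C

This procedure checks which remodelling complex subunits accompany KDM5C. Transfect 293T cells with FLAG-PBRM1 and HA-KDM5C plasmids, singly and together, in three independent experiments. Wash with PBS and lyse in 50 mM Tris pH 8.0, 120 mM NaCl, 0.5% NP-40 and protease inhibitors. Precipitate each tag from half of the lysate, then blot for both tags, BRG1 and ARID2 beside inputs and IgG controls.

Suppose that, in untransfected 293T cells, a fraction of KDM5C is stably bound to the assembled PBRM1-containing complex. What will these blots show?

An antibody against a tag recovers the tagged protein along with partners that stay bound through lysis and washing. This buffer, with near-physiological salt and a non-ionic detergent, generally preserves stable complexes. Newly made FLAG-PBRM1 can assemble into PBAF with endogenous BRG1 and ARID2, and HA-KDM5C can occupy the same sites as the native protein.

Overexpression could leave much of each tagged protein without a partner, because the other subunits remain at endogenous levels. That lowers the fraction of bait found in complexes, but does not prevent those complexes from forming, so it should affect band strength without changing the pattern.

In co-transfected cells, the FLAG precipitate should therefore contain FLAG-PBRM1, BRG1, ARID2 and some HA-KDM5C. The HA precipitate should contain HA-KDM5C with smaller amounts of FLAG-PBRM1, BRG1 and ARID2.

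With FLAG-PBRM1 alone, anti-FLAG should recover BRG1 and ARID2, with no HA signal. With HA-KDM5C alone, anti-HA should still recover some BRG1 and ARID2, because the cells supply their own complex. IgG lanes and precipitations against an absent tag should be essentially blank. Inputs should show BRG1 and ARID2 throughout, and each tag only where it was transfected.

The expected result is reciprocal co-precipitation, with BRG1 and ARID2 accompanying both baits and generally appearing stronger with PBRM1. This supports association of KDM5C with PBAF, without identifying which subunit it contacts.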